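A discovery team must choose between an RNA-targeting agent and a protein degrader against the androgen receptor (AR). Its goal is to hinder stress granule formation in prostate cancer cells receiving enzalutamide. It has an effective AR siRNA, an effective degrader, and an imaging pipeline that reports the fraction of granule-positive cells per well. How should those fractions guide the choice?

Most people would first compare the agents at 500 µM arsenite. To see why that fails, write the control fraction as F(t). Knockdown delays assembly by d, giving F(t − d), so the gap is approximately d × F′(t). Both factors must be appreciable.

The delay requires mild stress. It disappears above about 100 µM, probably because general stress overrides AR's support. Meanwhile, enzalutamide lowers the assembly threshold enough for an otherwise ineffective 20 µM to work. Hence, treat control cells with 10 µM enzalutamide or vehicle for 24 hours, and test 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. Take the lowest dose giving clear granules only in combination.

The slope requires early sampling, because F eventually plateaus. Fix at 30 and 60 minutes, adding 75 minutes to observe catch-up.

Now compare each agent with its control, confirming that the degrader spares AR mRNA. A delay with siRNA alone implicates the transcript and favors targeting RNA, although granules would still form eventually. Evidence for this window is slim, so repeat with an independent siRNA before committing.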